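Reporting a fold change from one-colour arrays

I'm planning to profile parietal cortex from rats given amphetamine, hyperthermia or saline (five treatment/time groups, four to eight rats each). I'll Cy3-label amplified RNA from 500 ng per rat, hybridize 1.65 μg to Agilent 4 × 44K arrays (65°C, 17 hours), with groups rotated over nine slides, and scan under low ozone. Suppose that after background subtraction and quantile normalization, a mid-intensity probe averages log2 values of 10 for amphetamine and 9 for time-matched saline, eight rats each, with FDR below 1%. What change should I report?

A difference of one log2 unit is a factor of two, so I want to know whether anything between the living cortex and the scanner could have manufactured it.

I start with the rat. It is handled and injected, and over the following minutes to hours amphetamine raises its catecholamine signalling, activity and possibly temperature. Its cortical cells respond by changing transcription. The saline rat experiences the same handling and the same wait, so injection stress and elapsed time are shared. Warming could contribute to the response, but that is part of what amphetamine does, and the hyperthermia group can help separate it out.

Next I follow the transcript through killing and dissection. The tissue loses its oxygen supply, and the RNA waits some minutes before being frozen or stabilized. To create this result, that interval would have to halve or double the transcript in one group relative to the other. Brain RNA is fairly stable over a prompt dissection, and both groups make the same journey, so I find that unlikely. Once extracted, the message can no longer respond to anything, and its abundance reflects the chosen sampling time.

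Finally, it is copied into labelled cRNA and spends 17 hours finding its probe. Sequence-dependent amplification and binding efficiencies largely cancel because I am comparing the same probe across samples. Cy3 is relatively resistant to ozone, and rotating groups spreads out slide effects. Arrays can compress ratios, but mid-intensity signal is clear of saturation and usually of background, so any understatement should be modest.

I would report about twofold higher expression with amphetamine than with time-matched saline at that time point (log2 fold change 1.0, eight rats per group, FDR below 1%). I'd describe it as the array-measured ratio of geometric means, equivalent to a 100% increase, and add the confidence interval from the individual rats.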